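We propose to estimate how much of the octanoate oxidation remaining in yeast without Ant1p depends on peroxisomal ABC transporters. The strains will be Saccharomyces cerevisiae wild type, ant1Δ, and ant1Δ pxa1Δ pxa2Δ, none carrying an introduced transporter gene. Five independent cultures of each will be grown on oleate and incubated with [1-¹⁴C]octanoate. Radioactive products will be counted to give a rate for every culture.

The growth medium becomes a problem in this assay when the aim is to detect human ABCD2 or ABCD3 in the triple mutant. Their contribution is hidden after oleate growth, and they are tested on ethanol instead. Our strains involve only the native yeast proteins. Oleate is suitable for detecting both the loss of Ant1p and the contribution of Pxa1p/Pxa2p in an ant1Δ background, so no ethanol arm is needed.

For each culture, we will combine labelled CO₂ and acid-soluble products and normalise the total to cell density and incubation time. The independent culture will be the unit of analysis. Wild type against ant1Δ will show the effect of losing Ant1p.

The main contrast will be ant1Δ against the triple mutant. We will subtract the triple-mutant mean from the ant1Δ mean and divide by the ant1Δ mean, reporting this with a confidence interval as the share of residual oxidation that depends on Pxa1p/Pxa2p. All three strains will be grown on oleate as proposed.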